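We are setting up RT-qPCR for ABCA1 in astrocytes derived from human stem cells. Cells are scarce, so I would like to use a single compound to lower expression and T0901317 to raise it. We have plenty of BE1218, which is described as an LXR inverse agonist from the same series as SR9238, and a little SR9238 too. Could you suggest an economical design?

Spend your first cells on establishing direction. Despite its label and family, BE1218 can partially activate an ABCA1 reporter in astrocytoma cells, where SR9238 suppresses it. Whether that holds in your astrocytes is uncertain. Titrate both up to 1 µM beside vehicle and T0901317. Convert Ct values to linear, reference-normalised expression, then calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Choose a compound whose score is clearly negative at your working dose in healthy cells. Use SRC1 recruitment to LXRβ as corroboration, since strong recruitment would suggest an inducer.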